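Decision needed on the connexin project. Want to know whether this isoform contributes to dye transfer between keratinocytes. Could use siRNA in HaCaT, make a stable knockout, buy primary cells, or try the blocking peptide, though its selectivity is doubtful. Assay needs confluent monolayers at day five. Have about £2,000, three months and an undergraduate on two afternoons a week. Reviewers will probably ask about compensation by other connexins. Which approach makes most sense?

I'd use siRNA in HaCaT, provided they express your isoform. It fits your budget and staffing, and acute depletion leaves less time for compensation than a knockout does. Most connexins turn over within hours, so the main challenge is maintaining knockdown to day five.

1. Spend the first three weeks confirming expression and piloting knockdown. Before ordering siRNAs, check untreated controls from several unrelated HaCaT RNA-seq datasets, even if a knockdown has been published. Consistently below about one part per million suggests little to silence. Connexins vary with differentiation, so let your own day-five monolayers decide, using raw qPCR Cqs beside TBP, positive and no-RT controls, and a validated antibody. If expression is clear, reverse transfect two independent siRNAs and a non-targeting control at 10 to 20 nM with RNAiMAX, seeding densely enough for confluence by day three or four. Aim for at least 70% protein loss on day five, adding a second transfection on day two or three if needed.

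2. Set up the assay in parallel. Scrape loading with Lucifer yellow and a rhodamine dextran marker for wounded cells is cheap and easy to learn. Include about 100 µM carbenoxolone to show that spread depends on gap junctions. Check that your isoform passes the dye, since connexins differ in permeability.

3. Run at least three independent experiments in weeks four to nine, keeping calcium and density constant and scoring images blind. Thursday transfection and Tuesday assay would suit the student's two afternoons, with you covering any second dose.

4. Address compensation in matched wells by qPCR for the other relevant connexins, such as Cx43, Cx26, Cx30 and Cx31, plus Cx43 blotting and staining. If one rises, knock down both.

Budget roughly £700 for siRNAs and transfection reagent, £600 for antibodies and £400 for dyes and qPCR, leaving £300 spare.

Reduced transfer with both siRNAs would support a contribution. No change is less conclusive, because residual protein or other connexins may sustain coupling.

If knockdown won't last, a pooled CRISPR knockout is the best fallback, as clones would probably consume your three months. If HaCaT lack the isoform, move to primary cells, confirming expression there first. Otherwise, primary cells are worth a later confirmation if reviewers want physiological relevance. I'd skip the peptide, because doubtful selectivity means it can't answer an isoform question.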